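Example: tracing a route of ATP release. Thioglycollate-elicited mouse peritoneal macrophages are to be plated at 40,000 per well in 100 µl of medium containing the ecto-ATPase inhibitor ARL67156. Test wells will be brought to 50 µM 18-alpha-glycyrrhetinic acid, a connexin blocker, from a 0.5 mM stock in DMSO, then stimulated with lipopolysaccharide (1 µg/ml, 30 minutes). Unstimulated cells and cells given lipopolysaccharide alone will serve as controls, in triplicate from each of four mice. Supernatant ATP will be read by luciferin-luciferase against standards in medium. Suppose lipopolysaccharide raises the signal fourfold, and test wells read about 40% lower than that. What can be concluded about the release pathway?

First I want to check the dilution. Going from 0.5 mM to 50 µM is only tenfold, so the test wells will contain about 10% DMSO, while neither control contains any.

Could that produce a 40% drop? At 0.1% I'd hardly worry, but 10% is about 1.4 M, enough to impose a large osmotic shock, alter membranes and disturb macrophage signalling within this exposure. It could suppress release or cause leakage, so I can't even correct for its direction. It also travels with the supernatant into the luciferase reaction, where it may change the light output, and standards in plain medium won't account for that. An effect as large as the one observed is entirely plausible from solvent alone.

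I can conclude that lipopolysaccharide raises extracellular ATP, but the reduction says nothing reliable about connexins. I'd repeat with a 50 mM stock, giving 0.1% DMSO, put the same solvent in both controls, and check viability and ATP standards with and without the drug. If inhibition persisted, it would support a glycyrrhetinic-acid-sensitive route, although I'd want a more selective blocker or a knockdown before naming connexins, since this drug class also affects pannexin channels.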